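When you grow potted Arabidopsis for weeks above about 32°C, the usual approach is to raise the temperature, leave humidity alone, and water well. At these temperatures, however, plants need humid air, roughly 80% relative humidity or higher, to keep growing, although the evidence for this is anecdotal. Failure at ordinary chamber humidity therefore does not by itself establish a genotype's heat limit.

One plausible guess is that hot, dry air pulls water from seedlings faster than their roots can supply it, but the potting mix may simply be drying out, in which case better watering could do the same job. Humid air slows both kinds of water loss, so make 80% or higher your default. Start by establishing seedlings for seven days at 17°C before moving them into the heat, which is a workable routine, though not known to be better than others. Log humidity and temperature at plant height, and match the vapor pressure deficit, the drying power of the air, in your cooler controls.

Humid air does not remove the heat limit. Anecdotally, about 34°C is the ceiling for long-term culture, and about 36°C is the ceiling for leaf growth alone. Some genotypes fail sooner: the fad3 fad7 fad8 triple mutant dies after prolonged exposure to 33°C.

The humidity advice applies to Columbia and its fad5, fad6, act1, act1 fad6 and fad7 fad8 lipid mutants, grown in vermiculite-perlite mix under continuous light. Whether it holds for other accessions, substrates, older plants or day-night cycles isn't established. Below about 32°C, your usual humidity and watering remain a reasonable choice.

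If raising humidity only means changing a chamber setting, just do it. If it means buying equipment or tying up a shared chamber, run a check first. Grow a few seedlings of wild type and your own lines at your planned temperature, for the planned duration, in three groups: ordinary humidity with normal watering, ordinary humidity with sub-irrigation, and at least 80% humidity with normal watering. Record the temperature at the plants in each group and count new leaves.

If all groups grow equally well, skip humidification. If sub-irrigation rescues growth, improve your watering. If none grows, lower the temperature. If only the humid group grows, run the experiment at 80% or higher. Should your chamber be unable to hold that level, try a humidifier or vented covers first; their effectiveness here isn't established, so commit your plants only once your logger shows the right humidity and temperature.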